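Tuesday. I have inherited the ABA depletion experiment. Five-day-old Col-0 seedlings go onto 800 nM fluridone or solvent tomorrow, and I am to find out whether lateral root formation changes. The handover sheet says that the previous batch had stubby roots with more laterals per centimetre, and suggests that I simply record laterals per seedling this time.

Totals won't settle this. Fluridone should add laterals to the root already present, apparently through a passing auxin surge, while reducing them on subsequent growth. Those changes could cancel, and I would wrongly blame the higher density on shortness alone. Scoring just the new growth would also lose the gain.

I'll dot each tip position tomorrow and scan daily. On days three and four, I'll record emerged laterals and length above and below the dot, comparing each zone with its solvent counterpart. Extra laterals above the dot cannot come from a smaller denominator.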